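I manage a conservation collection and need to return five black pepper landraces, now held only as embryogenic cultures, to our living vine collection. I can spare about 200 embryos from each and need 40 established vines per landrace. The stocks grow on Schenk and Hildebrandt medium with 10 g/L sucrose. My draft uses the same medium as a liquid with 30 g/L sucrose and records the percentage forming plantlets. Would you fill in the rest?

Change one ingredient first by replacing all the conversion sucrose with 30 g/L glucose. Sucrose would give you reassuring plantlet percentages, but its weak taproots can cost you half the plants in soil, even after extra rooting on charcoal. Glucose builds sturdy, branching roots, and losses under controlled conditions are usually slight. Keep the stocks on their present medium, since 3% glucose suppresses multiplication.

Landraces may differ from the few varieties behind this advice, so begin with three small cultures per sugar for each, holding some embryos back.

Use full-strength, hormone-free medium at pH 5.8, with about 1 mg of torpedo to cotyledonary embryos per mL. Shake at 25°C under 16-hour days and refresh the liquid after 15 days. At a month, grade taproot thickness, branching and glassiness. Pot directly into equal parts sand and potting soil, keeping moistened clear bags on for 15 days.

For each landrace, adopt the sugar giving more established vines per starting embryo. Divide the number of vines still needed by that yield to size the next batch.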